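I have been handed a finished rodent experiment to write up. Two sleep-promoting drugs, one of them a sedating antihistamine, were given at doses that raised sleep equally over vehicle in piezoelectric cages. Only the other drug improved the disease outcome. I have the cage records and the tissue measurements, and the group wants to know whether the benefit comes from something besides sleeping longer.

One drug is a sedating antihistamine, and sleep was inferred entirely from movement and breathing. An animal lying awake but sedated can pass for asleep, so that arm may have gained much less than the cages report. I need EEG/EMG from a subset on vehicle and each drug, with the original doses and timing. I will call the drugs matched only if confidence intervals for their differences in total and NREM sleep exclude gaps that are substantial beside the gain. Until then, my write-up must keep longer sleep as a possible explanation.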